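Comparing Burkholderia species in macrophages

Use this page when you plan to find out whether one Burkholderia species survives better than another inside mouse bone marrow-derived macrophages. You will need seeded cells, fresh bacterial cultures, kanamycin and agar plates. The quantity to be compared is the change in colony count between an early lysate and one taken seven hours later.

These counts respond to kanamycin that barely kills in medium. Seven hours at 20 µg/ml lowers recovery of two species that otherwise multiply similarly, making the more sensitive one appear less fit.

1. Limit killing to one or two hours, at a dose that eliminates both species in medium, to clear outside bacteria.
2. Wash thoroughly to remove the drug, and lyse the baseline wells.
3. Refill the others without antibiotic, because equal dosing affects the species unequally.
4. Plate supernatants beside lysates, since extracellular regrowth is now possible.
5. Compare species using these drug-free counts.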